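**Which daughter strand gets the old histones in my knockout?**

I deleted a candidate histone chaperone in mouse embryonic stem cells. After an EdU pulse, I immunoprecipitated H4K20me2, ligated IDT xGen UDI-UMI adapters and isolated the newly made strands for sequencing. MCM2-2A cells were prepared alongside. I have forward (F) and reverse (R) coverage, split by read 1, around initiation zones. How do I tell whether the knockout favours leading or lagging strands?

**Best answer**

Going straight to (F − R)/(F + R) would swap leading and lagging. SCAR-seq libraries with your adapters reportedly read out the complement of the nascent strand, so calculate **(R − F)/(R + F)**, provided your software hasn't already exchanged the strands. Negative values left of initiation zones and positive values to the right then mean leading-strand bias.

The evidence for this inversion is only a methods note citing the manufacturer, so score your MCM2-2A sample identically first. Its H4K20me2 should strongly favour the leading strand. If it appears lagging, your sign is backwards.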